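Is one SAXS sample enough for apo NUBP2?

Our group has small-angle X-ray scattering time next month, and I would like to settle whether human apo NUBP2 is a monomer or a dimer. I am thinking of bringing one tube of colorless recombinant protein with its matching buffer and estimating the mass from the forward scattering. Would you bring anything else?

Bring chelated protein too, plus a salt-matched mock and a folded mutant lacking the shared C-terminal cysteines. Recombinant NUBP1 can purify as a colorless dimer that chelation splits, and NUBP2 might behave likewise.

Use 100 mM pyridine-2,6-dicarboxylic acid in 25 mM MOPS, pH 7.0, overnight at room temperature. Exchange into buffer with 5 mM DTT and compare equal concentrations. Also measure fresh anaerobic cluster add-backs, crediting the cluster only if pairing needs both sulfide and those cysteines. Call apo NUBP2 monomeric if chelation and mutation both give monomer while the mock remains dimeric.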